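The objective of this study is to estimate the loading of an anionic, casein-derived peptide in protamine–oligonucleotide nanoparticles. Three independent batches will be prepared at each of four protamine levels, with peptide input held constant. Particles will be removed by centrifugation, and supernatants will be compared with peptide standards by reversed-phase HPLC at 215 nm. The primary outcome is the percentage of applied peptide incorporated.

All standards and separated supernatants will receive 75 µg/mL added protamine (10 µL of 1.5 mg/mL plus 190 µL). Otherwise, acidic peptide may be retained into the next injection despite stronger gradients, flattening the calibration and understating loading. Mixtures must remain clear and peaks resolved. Because evidence for this level is slight, protamine-only blanks will follow spiked and unspiked top standards, and the spike will be raised if the spiked standard carries over. Loading (%) will be 100 × (1 − free / applied), calibrated on pre-spike concentrations.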